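# Confirming low-voltage zones mapped in atrial fibrillation

In persistent atrial fibrillation (AF), some low-voltage zones on omnipolar left atrial maps vanish on bipolar maps paced at 600 ms after cardioversion. About nine in ten of these reappear at 250 ms. A slow reference alone therefore cannot show that a zone is artefact: expect it to miss about two reproducible zones per patient.

Recorded voltage at these sites depends on rate, and fast pacing roughly halves it without AF. This may mark remodelled tissue, but that has not been shown. Fast activation might instead lower voltage even in healthy tissue, pushing borderline sites below the cut-off. Conduction slowing alone does not settle this, because normal-voltage tissue also slows, though somewhat less. Low voltage covers about two-fifths of the surface at 250 ms, so expect some overlap by chance.

Map at both rates. After cardioversion and before ablation, make bipolar maps at 600 and 250 ms with the same catheter, settings and pacing site, accepting only beats with 1:1 capture. A workable approach is to collect about 7,500 points per map, exclude the pulmonary veins and mitral annulus, and pair points less than 3 mm apart along the surface. Define low voltage as below 0.5 mV, and decide beforehand how much overlap counts as a match.

Classify each AF zone:

- If it is low at 600 ms, call it fixed.
- If it is normal at 600 ms but low at 250 ms, call it functional, meaning rate-dependent.
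- If it is normal at both rates, leave it unconfirmed.
- If it is normal at 600 ms and pacing at 250 ms loses capture or restarts AF, record it as probably functional but untested.

In a few patients, compare vanished zones at 250 ms with sites normal in AF and of similar voltage at 600 ms. If mainly the zones turn low, keep the classification. If both fall alike, suspect a general rate effect and reconsider the cut-off. If the zones stay normal, leave them unconfirmed and check contact, registration and another pacing direction.

This behaviour is known for the left atrial endocardium, mapped with EnSite X and HD Grid before a first ablation for persistent AF lasting under two years. It is not established for paroxysmal AF, previously ablated atria or bipolar AF maps. Whether ablating functional zones helps is also not established.

If you need only the fixed zones, the slow map is enough. Otherwise, even if you cannot run the comparison, map at both rates and report functional zones separately, without labelling them as fibrosis.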